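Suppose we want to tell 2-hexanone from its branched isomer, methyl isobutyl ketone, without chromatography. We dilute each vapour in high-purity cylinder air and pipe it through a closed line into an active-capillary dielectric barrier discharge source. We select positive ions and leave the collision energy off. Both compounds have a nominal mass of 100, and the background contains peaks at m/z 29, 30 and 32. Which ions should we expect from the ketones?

You might predict MH⁺ at 101, or an NO⁺ adduct at 130. Expect mostly fragments instead. In gas this dry, protonation can still dominate, but the donor is m/z 29, probably N₂H⁺. Subtract nitrogen's proton affinity, 494 kJ/mol, from the ketone's, about 830. The roughly 340 released breaks up almost every ion. Thus 2-hexanone gives 45 and 55, while branching can favour 59, 41 or 43. The mechanism is inferred, so check it: humidify the gas, recover MH⁺, and collide it with argon near 20 V. The major fragments should match.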